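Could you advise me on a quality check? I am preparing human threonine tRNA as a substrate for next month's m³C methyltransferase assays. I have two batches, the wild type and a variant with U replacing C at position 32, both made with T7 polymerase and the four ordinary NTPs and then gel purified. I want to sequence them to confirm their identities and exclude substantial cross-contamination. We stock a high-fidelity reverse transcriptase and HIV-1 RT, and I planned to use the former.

A hasty report would label any T at position 32 of your wild-type batch as methylation, when it would really point to variant RNA, a template problem or background error.

General fidelity becomes a poor guide when the template contains m³C and you need the enzyme to reveal it through mismatches. For that job, ProtoScript II is a good first choice despite its M-MuLV ancestry. Your transcripts were made from ordinary NTPs and have not yet met a methyltransferase, so they contain no m³C. You simply need accurate copies, and your high-fidelity enzyme is the right one.

Ligate a 3′ adapter to an aliquot of each batch and reverse transcribe according to the supplier's instructions. Include a reaction without enzyme to check for leftover DNA template. Finish the libraries with separate indexes, a proofreading polymerase and few PCR cycles. Then count C and T at position 32, and compare the unexpected base's frequency with errors at nearby positions. If each batch shows its intended base, with the other near background, proceed to your assays. No demethylase control is needed.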